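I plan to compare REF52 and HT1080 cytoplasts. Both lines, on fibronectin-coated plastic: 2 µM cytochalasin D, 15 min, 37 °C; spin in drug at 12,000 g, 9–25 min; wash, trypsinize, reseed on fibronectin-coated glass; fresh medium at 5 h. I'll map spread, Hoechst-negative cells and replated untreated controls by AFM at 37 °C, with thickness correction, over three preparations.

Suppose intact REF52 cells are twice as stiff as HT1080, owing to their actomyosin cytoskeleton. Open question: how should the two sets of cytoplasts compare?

The stiffness difference resides in actomyosin, so that is the material to follow. Cytochalasin D caps actin filaments and weakens the network without destroying its proteins. During the spin, the nucleus leaves with a thin rim of cytoplasm and membrane, while most actin, myosin, adhesion proteins and their regulators stay in the attached cytoplast. Washing removes the drug, trypsin rounds the cytoplast, and spreading on fibronectin rebuilds the network from retained protein, with no need for transcription.

The main risk is that damage or incomplete recovery sets the measured stiffness, particularly since the controls receive neither drug nor spin. However, cytochalasin's effects largely reverse within roughly an hour, well before the medium change at five hours. Badly damaged fragments tend not to attach and leave with that medium, while selection of spread, Hoechst-negative objects excludes remaining rounded or nucleated cells. To erase the contrast, lasting injury would have to halve REF52 stiffness relative to HT1080 while still allowing spreading, which is unlikely. Nucleated cells from the same spun preparation offer a useful check before any smaller shift is attributed to nuclear loss.

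The last step converts indentation into a modulus, where thinner cytoplasts could appear stiff because the probe senses the glass. Thickness correction addresses this, and with shallow indentations away from the thinnest edges, residual error is unlikely to approach a twofold bias between lines.

REF52 cytoplasts should therefore remain stiffer than HT1080 cytoplasts, by roughly twofold, when measured at matched times after spreading. Both may soften somewhat without a nucleus, so the exact ratio can shift, but the machinery responsible for the difference stays with the cytoplast.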